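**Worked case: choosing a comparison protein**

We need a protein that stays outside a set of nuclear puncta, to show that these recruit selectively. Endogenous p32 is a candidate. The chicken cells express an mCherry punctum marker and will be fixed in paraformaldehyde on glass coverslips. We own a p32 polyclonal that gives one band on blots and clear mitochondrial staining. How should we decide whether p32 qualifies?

The desired result is a lack of signal within a complex, which is also what a concealed target produces. Molecules that gather together can cover one another's binding sites. Certain antibody fragments attach to single HIV envelope subunits but not to the closed assembly, probably because adjacent subunits are in the way.

If puncta do this to p32, or simply keep antibodies out, it will look like an ideal outsider even when recruited, and our evidence for selectivity will be spurious. The risk is real, although its frequency is unknown: a p32 antibody can recognise mitochondrial, nucleoplasmic and clumped cytoplasmic protein while leaving p32-containing puncta unmarked. Reaching the marker with anti-mCherry would not exclude masking.

The candidate qualifies only if this antibody can see it there. Delete about 75 N-terminal residues to prevent mitochondrial targeting, add N-terminal GFP, and coexpress the marker. Stain these and the ordinary cells together, with a far-red secondary, setting exposures separately for the weaker endogenous signal. Accept p32 as showing no detectable enrichment only if the antibody tracks the fusion in those puncta and endogenous staining is negative. If the control fails, tag the endogenous gene or choose another candidate.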